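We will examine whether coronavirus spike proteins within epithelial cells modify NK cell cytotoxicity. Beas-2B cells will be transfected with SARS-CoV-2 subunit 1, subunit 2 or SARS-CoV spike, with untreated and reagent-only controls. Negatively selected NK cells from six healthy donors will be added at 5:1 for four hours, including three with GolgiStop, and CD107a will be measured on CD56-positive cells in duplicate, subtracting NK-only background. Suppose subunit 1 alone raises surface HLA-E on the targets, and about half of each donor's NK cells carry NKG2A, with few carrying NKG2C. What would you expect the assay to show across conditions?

HLA-E inhibits NK cells through NKG2A and activates them through NKG2C, so with your donors the balance should favour inhibition. The NKG2A-negative half will be largely unaffected, which limits the size of the overall fall.

CD107a measures granule release, so it could diverge from killing if a spike construct changed the targets' resistance to death. Nothing here suggests that, and NKG2A acts upstream of granule release, making CD107a well suited to this mechanism. It should give the direction of the change in killing, though not an exact percentage.

GolgiStop could reduce delivery of fresh HLA-E to the target surface. To erase the difference, it would have to deplete HLA-E before most NK contacts were decided. The targets start with raised levels and the first hour is free of inhibitor, so some blunting is the most I would expect.

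You should see lower background-subtracted CD107a with subunit 1, while subunit 2 and SARS-CoV spike stay near the reagent-only and untreated controls. The reduction should be partial, at a rough estimate a fifth to a half of the control response, depending on how many targets are transfected. It should be concentrated in NKG2A-positive cells and largely reversed by blocking NKG2A.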